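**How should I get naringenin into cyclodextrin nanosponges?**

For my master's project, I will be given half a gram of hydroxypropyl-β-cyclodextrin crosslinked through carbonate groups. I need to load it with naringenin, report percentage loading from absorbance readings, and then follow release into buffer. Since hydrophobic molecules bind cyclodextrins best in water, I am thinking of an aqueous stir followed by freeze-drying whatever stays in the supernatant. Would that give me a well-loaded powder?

**Best answer**

You would end up with about one tenth of the loading available from a simple ethanol soak. Water does favour cavity binding, but that does not make it the better preparation for naringenin in this polymer. Ethanol may help by dissolving all the drug, or much of the advantage may come from collecting the bulk solid with some drug solution on it.

For your half gram, use 1 g of naringenin dissolved in 100 mL of absolute ethanol. Stir the polymer in it for two days with light excluded, filter, and dry the residue for three days at 25 °C. Loading should come out at around 20%. This product shows no drug crystals under the electron microscope and releases over days without a burst, which suits your project.

To get your own figure, give 20 mg an hour of sonication in 10 mL of ethyl acetate, stir overnight, and read the clarified, diluted extract at 288 nm. Report 100 × drug mass / carrier mass, noting that it counts surface drug, and take the remaining powder into your release experiment.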